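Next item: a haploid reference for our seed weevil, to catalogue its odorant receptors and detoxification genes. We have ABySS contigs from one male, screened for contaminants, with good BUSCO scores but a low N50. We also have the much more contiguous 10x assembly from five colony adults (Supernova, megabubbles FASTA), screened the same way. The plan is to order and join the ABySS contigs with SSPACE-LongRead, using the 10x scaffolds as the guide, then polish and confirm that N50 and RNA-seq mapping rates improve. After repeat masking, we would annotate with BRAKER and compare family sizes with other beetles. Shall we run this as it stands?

What could distort the gene counts? Contamination seems a small risk, since both assemblies were screened. Good BUSCO scores argue against much missing sequence, though completeness does not exclude duplication.

Is the guide simply a longer version of the same haploid genome? No. Supernova's megabubbles output writes the alternative arms of phased regions as separate records. One locus can therefore appear twice. This library also came from five adults, so it could contain up to ten autosomal haplotypes, while Supernova expects two. Colony inbreeding might reduce that variety, but I cannot assume it has.

What would SSPACE-LongRead do with this? It treats each guide record as a long read and knows nothing about alleles. Where ABySS kept the male's two alleles apart, each can follow a different guide record into its own scaffold. Conflicting links could also leave breaks or place alleles side by side. BRAKER would then annotate them as paralogues. Odorant receptors and P450s really do form clusters of similar copies, so false expansions would look believable beside other beetles.

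Would the planned checks notice? I doubt it. N50 rewards wrong joins as well as right ones. RNA-seq reads map well to redundant sequence, and polishing does not remove it. I think inflated counts are a substantial risk, though their size depends on heterozygosity.

I would change the plan before running it. Export a single pseudohap guide, and purge remaining haplotigs from both inputs before scaffolding. Then map the male's reads back and check depth across the target families before comparing counts. Similar autosomal copies at half depth are probably alleles, bearing in mind that his sex chromosomes will naturally sit at half depth too.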